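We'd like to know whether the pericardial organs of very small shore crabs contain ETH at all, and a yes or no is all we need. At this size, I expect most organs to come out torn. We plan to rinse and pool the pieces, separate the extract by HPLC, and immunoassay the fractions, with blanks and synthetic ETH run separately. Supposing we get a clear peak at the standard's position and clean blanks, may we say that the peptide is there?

Yes, you may. Torn organs become a problem when the conclusion depends on how much ETH they held, as in a comparison before and after ecdysis. Shore crabs keep most of their pericardial ETH beside the branchiocardiac veins, and incomplete organs can yield only a small part of the full amount, likely because those areas are missing. A depletion claim therefore needs verified whole organs, even when a widespread peptide such as bursicon stays constant.

You are asking only about presence, and supposing a positive result. Leaving tissue behind can shrink an ETH peak, but it cannot create one. That holds whether the low yields come from losing particular regions or from losing tissue generally, so your usual identification procedure is sound.

1. Collect the pericardial tissue, torn pieces included, and rinse it briefly in cold saline to remove adhering hemolymph. Pool the pieces and extract them promptly, keeping them cold.

2. Carry a tube without tissue through the same extraction. This will reveal any signal contributed by reagents or handling.

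3. Run that blank through the HPLC, followed by the tissue extract, and collect fractions at identical intervals for both.

4. Run synthetic ETH last under the same conditions, so that carryover from the standard cannot account for a peak in your sample.

5. Dry the fractions, redissolve them in assay buffer, and immunoassay them alongside a standard curve. Look for a peak well above the detection limit that elutes with synthetic ETH and is absent from the blank.

6. Describe the material as pooled pieces of pericardial organ, and give the size range of the crabs and the retention times of the sample and standard.

You have no need to discard damaged organs or validate a recovery peptide for this purpose. If the peak appears as you describe, report that ETH is present in these crabs' pericardial organs, as identified by immunoreactivity and co-elution.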